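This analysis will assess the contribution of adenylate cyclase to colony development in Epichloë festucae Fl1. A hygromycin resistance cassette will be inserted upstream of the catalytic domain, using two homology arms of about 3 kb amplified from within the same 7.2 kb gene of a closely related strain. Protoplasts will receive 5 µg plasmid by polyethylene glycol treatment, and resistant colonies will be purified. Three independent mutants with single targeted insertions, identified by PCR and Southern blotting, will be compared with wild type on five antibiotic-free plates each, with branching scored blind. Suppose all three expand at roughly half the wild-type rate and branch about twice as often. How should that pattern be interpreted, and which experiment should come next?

I'll start with the DNA and ask where it can end up. The plasmid could integrate elsewhere, enter as tandem copies or recombine through both arms as intended. PCR and Southern blotting distinguish those outcomes, and purification deals with leftover wild-type nuclei. Could recombination damage a neighbouring gene? Both arms lie within the 7.2 kb gene, so the crossovers should occur there too. A rearrangement reaching the neighbours would have to escape the Southern blot and recur in three independent mutants, which I find very unlikely. Any sequence differences brought in from the related strain would likewise stay within the disrupted gene.

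Next I follow the gene into protein. The cassette separates the catalytic domain from its normal promoter and upstream coding sequence, so I expect little or no cyclase activity. The catalytic sequence is still present and might be expressed at a low level, but that would most likely soften the phenotype. An amino-terminal fragment could also persist, although interference by that fragment is a less economical explanation than loss of cAMP synthesis.

Finally, I follow the cells onto the plates. Protoplasting can introduce unrelated changes, but these would hardly give the same twofold effects three times, and antibiotic-free medium removes hygromycin stress from the comparison. Radius measures extension, so slower, more branched colonies need not contain half the biomass.

I would read the pattern as good evidence that adenylate cyclase promotes radial extension and restrains branching, most likely through cAMP. My next experiment would be to reintroduce the intact Fl1 gene with its own promoter, using a second marker and an empty-vector control. I expect both traits to return towards wild type, and parallel rescue with added cAMP would tie them to the enzyme's product.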